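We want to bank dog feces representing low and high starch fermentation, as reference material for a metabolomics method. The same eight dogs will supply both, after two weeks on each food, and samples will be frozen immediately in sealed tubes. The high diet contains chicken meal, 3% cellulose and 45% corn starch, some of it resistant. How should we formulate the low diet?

Losing volatile acids would be most people's concern, but prompt freezing in sealed tubes covers that. Think instead about the hole left in the recipe. Anything that fills so large a space is a treatment too, and its effects become part of your definition of "low".

The tempting filler is dextrose, since it contains no resistant starch. At 45%, however, it can produce diarrhea, probably by pulling water into the gut. You would get high pH, scant fatty acids and a distinct microbiota, just as hoped, and bank illness under the wrong label. Not every lab finds this, so check your own donors.

Use pregelatinized starch or thoroughly extrude the same recipe, and pilot it. Score stools before banking anything, looking for 3.5–4 on the five-point scale where 1 is liquid, and accept only tolerated diets. Then confirm that the two pools really differ, because even quadrupling resistant starch from about 0.5% may leave total fatty acids and microbiota nearly unchanged.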